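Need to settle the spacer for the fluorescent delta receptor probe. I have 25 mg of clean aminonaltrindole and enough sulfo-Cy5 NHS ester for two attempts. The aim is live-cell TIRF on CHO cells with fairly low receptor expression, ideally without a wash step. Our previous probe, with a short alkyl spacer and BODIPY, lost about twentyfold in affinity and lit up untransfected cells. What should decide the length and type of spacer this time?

Let hydrophilicity decide the type, and clearance from the pocket decide the length. I'd start with PEG4, whose roughly 16 atoms should put the dye outside the receptor. Your old background probably came from the greasy BODIPY and alkyl combination, and the affinity loss from crowding.

- Check the attachment point. The 7' position is well established for delta, whereas basic groups at 5' favor kappa.
- Install the spacer first, since the aniline reacts poorly with NHS esters. Couple about 10 mg to Boc-amino-PEG4-acid with HATU and DIPEA, cleave any phenyl ester with methanolic carbonate, and deprotect with TFA.
- Check binding on an acetylated sample before spending dye.
- Label a slight excess of the amine in dry DMSO with 5 equiv DIPEA. Purify by HPLC, as unlabeled ligand will compete for receptor.

Hold the second portion of dye until you have cell data. Try PEG8 if adding the dye costs affinity, or tetraglycine if the PEG intermediate itself binds poorly.

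For no-wash TIRF, aim for a Kd of a few nanomolar or better and start around 1 nM, because unbound sulfo-Cy5 still fluoresces. Include untransfected cells and a 10 µM naloxone control, and allow 20 to 30 minutes for the probe to get underneath the cells.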